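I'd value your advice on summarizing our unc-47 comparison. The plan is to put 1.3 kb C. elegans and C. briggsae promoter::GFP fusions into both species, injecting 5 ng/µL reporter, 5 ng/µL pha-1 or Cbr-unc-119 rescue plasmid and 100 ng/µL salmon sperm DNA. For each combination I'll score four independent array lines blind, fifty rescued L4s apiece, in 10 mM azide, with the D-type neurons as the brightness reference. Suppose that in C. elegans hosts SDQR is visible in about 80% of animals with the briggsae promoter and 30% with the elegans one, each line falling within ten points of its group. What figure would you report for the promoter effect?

Your score records whether SDQR holds enough GFP to be seen, so array copy number and mosaic loss could both move it. If the promoters were equivalent, though, those accidents would vary from line to line and the two groups should overlap. Yours span at most 70 to 90% and 20 to 40%. Loss alone would require all four elegans-promoter arrays to be missing from SDQR far more often, despite the same injection recipe and selection in the same host. That is unlikely, especially if the D-type neurons are comparably labelled.

Gut autofluorescence or a neighbouring neuron could occasionally be mistaken for SDQR, but granules look different from a cell body with a process, and under blind scoring such errors would tend to shrink the gap.

I would report a difference of about 50 percentage points in SDQR detection in C. elegans hosts, 80% with the briggsae promoter against 30% with the elegans one. Show all eight lines and calculate the interval with lines as the unit, which should give roughly 10 to 15 points either side. Describe it as the frequency of visible expression from arrays, since the 2.7-fold ratio does not measure transcription rate, and report the C. briggsae hosts separately.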